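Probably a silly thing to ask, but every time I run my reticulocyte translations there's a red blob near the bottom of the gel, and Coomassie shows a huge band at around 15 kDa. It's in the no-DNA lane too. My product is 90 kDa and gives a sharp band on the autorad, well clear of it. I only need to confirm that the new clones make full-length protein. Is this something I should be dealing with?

No, that's normal, and you can leave it alone. Reticulocyte lysate is packed with hemoglobin, so the red is its heme and the huge band at about 15 kDa is globin. Both come with the lysate, which is why they're in the no-DNA lane too.

A sharp 90 kDa band on the autorad that is absent from the no-DNA lane, and matches the size you expect, is the confirmation you need. Keep loading the same amount and carry on with the clones. If you have a known full-length construct, run it alongside, since that makes a modest truncation easier to spot than markers do.

Globin would only be worth dealing with if you later studied a product small enough to run near it, or loaded so much that the lanes distorted. Keeping to about 1 to 2 µL of reaction per lane usually avoids the distortion.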